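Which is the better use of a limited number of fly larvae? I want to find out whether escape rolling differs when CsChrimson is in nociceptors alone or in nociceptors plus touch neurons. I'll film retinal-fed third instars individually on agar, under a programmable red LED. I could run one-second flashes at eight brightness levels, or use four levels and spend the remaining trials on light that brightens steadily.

The first design samples amplitude finely while leaving rise time at a single value. When an input switches on all at once, it tends to synchronize the cells receiving it. Differences that depend on the order in which they join in may then vanish, however many amplitudes you try.

Your two genotypes differ by an added class of neuron, whose influence could depend on just that timing. There is limited evidence for this pattern in mouse paw withdrawal, where adding touch fibers matters much more under gradual illumination, possibly through inhibition. I wouldn't carry the direction over to larvae, since mechanosensory input can promote rolling. Still, flashes alone could leave you calling the genotypes equivalent when they aren't.

Take the second design, because animals that match under one light waveform can diverge under another. Pilot a linear ramp, starting with 15 s, and adjust the peak so that the quicker genotype rolls early enough to leave room for late responses. Apply the same ramp to both, and counterbalance it with flashes. Aim for seven ramps per larva, with rests, checking that responses don't drift with repetition. Record failures to roll as censored. For every larva, work out median latency and the coefficient of variation, and compare genotypes on both, since one may be distinguished mainly by its inconsistency from trial to trial.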